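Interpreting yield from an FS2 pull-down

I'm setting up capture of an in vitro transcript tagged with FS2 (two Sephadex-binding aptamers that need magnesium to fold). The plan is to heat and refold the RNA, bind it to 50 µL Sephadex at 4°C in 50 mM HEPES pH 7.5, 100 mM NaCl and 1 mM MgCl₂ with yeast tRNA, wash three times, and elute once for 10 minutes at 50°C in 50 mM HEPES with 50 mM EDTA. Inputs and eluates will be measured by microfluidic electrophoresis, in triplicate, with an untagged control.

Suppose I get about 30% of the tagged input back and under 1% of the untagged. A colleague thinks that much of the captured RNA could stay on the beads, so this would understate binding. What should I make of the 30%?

Let's follow one tagged RNA through the tube. It refolds, meets the dextran in the cold with magnesium present, and binds if at least one aptamer has the right shape. Misfolded molecules stay in solution, and some weakly held ones leave during the three washes. With under 1% of the untagged RNA recovered, we can attribute nearly all our product to the tag.

Now we ask whether that molecule could hang on during elution. It meets 50 mM EDTA, at least a fiftyfold excess in concentration over the magnesium left in the beads, and warms to 50°C. EDTA diffuses through beads this small in seconds, and the tube warms in roughly a minute or two. For most of the ten minutes, the RNA is therefore warm and stripped of the ion its binding fold needs. Having two aptamers doesn't help when both have lost their structure, and neutral dextran has little other hold on RNA. Even if the tube cools during the spin, the EDTA remains, so rebinding is unlikely. For true capture to be 60%, half the bound RNA would have to stay behind despite all this.

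We do leave some liquid in the bed after a single elution. Roughly 15 to 20 µL lies between 50 µL of packed beads, and a sizeable transcript has limited access to their interiors. With 100 to 200 µL of eluent, that would cost roughly 10 to 20% of the released RNA. It might turn 30% recovered into about 35% captured, which leaves our interpretation much the same.

So we can take 30% as a real, tag-specific yield and a reasonable, slightly low estimate of what remained bound after washing. Most of the missing RNA is probably in the unbound fraction and washes. A second elution should recover only a little more, so to improve yield we would look first at refolding and the amount of beads.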